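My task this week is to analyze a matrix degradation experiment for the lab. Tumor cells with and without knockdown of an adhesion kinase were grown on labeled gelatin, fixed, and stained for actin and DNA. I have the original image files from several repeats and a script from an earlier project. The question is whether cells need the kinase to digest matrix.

Normally I would tune a cutoff on controls and count everything darker, but that also counts gelatin that cells have peeled away. Losing an adhesion kinase could cause peeling in the knockdown alone. True digestion covers so little of a field that a few holes could erase a real decrease. A size filter won't rescue me, since digested spots merge into large patches.

So I will begin with blinded raw images from every group, viewing actin beside gelatin. Wherever a clean-cut gap meets a bright ridge or wrinkle, I will draw around both and withhold that region from background fitting, the mask and the nuclear count. Only then will I apply one cutoff and calculate area per nucleus. If no group shows such damage, the old script is fine.

I need to record how much area tore and what proportion of cells I withheld, and show the answer both ways. Where I can't distinguish the gaps, I will give no number. My criteria are untested judgment, which I can check by blocking metalloproteases and seeing which gaps survive.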